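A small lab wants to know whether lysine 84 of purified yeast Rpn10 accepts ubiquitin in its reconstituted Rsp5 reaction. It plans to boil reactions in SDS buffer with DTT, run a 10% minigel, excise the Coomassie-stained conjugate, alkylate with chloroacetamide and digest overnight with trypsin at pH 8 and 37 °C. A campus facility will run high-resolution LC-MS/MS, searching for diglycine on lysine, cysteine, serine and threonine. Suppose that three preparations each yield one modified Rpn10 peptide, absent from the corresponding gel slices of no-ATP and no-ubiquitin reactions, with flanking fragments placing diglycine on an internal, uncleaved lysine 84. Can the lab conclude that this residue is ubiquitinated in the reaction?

I need to see whether anything other than ubiquitination could put 114.043 Da on lysine 84. Double carbamidomethylation has exactly the same composition as diglycine, so high resolution cannot separate them. But that artefact is chiefly a problem with iodoacetamide, and chloroacetamide is much less prone to it. The control slices are imperfect evidence here, because they would contain little Rpn10 at the conjugate's position. Even so, an alkylation artefact would have to select the same single lysine three times, in a conjugate abundant enough to stain with Coomassie, while the true attachment site went undetected. I find that very unlikely.

NEDD8, its yeast counterpart Rub1, and ISG15 leave the same remnant, but this is a purified reaction supplied with ubiquitin, and the signal depends on both ubiquitin and ATP. There is no credible source of another modifier.

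Could the diglycine belong to a neighbouring residue? The search allows cysteine, serine and threonine, so it has not been forced onto lysine, and the flanking fragments localise it directly. Trypsin's failure to cut there is also what I expect of an acylated lysine.

That leaves transfer during handling, with ubiquitin moving from a thioester onto lysine after the reaction ends. Boiling in SDS unfolds the enzymes, and excess DTT cleaves thioesters, so efficient, reproducible transfer to one lysine is implausible. The gel then separates the conjugate from free ubiquitin before the long digestion. The workup could erase thioester-linked or some ester-linked conjugates, and other modified peptides might escape detection, but those losses bear on whether lysine 84 is the only or the main site. The lab is asking only whether it is a site, and its isopeptide bond survives these steps.

I see no appreciable risk of a false assignment. The lab can conclude that lysine 84 is ubiquitinated in its reconstituted reaction, without further experiments.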